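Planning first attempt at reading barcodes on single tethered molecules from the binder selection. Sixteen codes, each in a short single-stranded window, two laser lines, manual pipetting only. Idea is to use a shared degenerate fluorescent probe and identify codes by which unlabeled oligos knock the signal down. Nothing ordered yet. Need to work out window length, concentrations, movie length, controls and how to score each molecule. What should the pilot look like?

I'll start with two known codes, separately and mixed, in 8-nucleotide gaps flanked by duplex. Two degenerate probe positions cover sixteen codes, provided single mismatches discriminate, so I'll test neighboring codes first. One laser will locate a tether label and the other will read the probe.

Only a sixteenth matches exactly, so I'll try 200 nM total probe, quenched to limit background, with 0, 100, 300, 600 and 1,000 nM competitor, keeping the best matched versus mismatched contrast. I'll use 10 mM magnesium with oxygen scavenger, recording ten minutes at 100 ms per frame. Controls are a windowless construct, mismatched competitor and a final probe-only recovery.

Each molecule's score will be its bright-time fraction relative to baseline, with at least twenty baseline events. That captures both fewer and shorter events, since competitors may displace bound probe. Shortening doesn't occur in every system, so I'll check durations across the titration.

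Four pooled rounds can then distinguish sixteen codes, or eight rounds with complementary pools to catch errors. If knockdown is weak, I'll use directly labeled probes.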